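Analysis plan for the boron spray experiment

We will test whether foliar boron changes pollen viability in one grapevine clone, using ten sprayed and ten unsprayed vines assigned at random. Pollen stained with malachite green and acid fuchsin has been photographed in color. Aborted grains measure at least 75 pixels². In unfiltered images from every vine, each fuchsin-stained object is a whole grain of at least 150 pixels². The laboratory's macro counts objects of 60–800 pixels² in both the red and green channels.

We will use the existing macro with its shared size range. A shared minimum causes trouble when viable grains carry small stained blobs, probably expelled cytoplasm, which enter the green count without entering the red total. Such material needs a higher minimum in green. Here, all the fuchsin-stained objects in both groups are whole grains, so raising that minimum would remove nothing. The present limit also retains the smallest aborted grains.

The red and green channels will be thresholded independently, followed by dilation, hole filling, erosion, and watershed separation. Circularity will be limited to 0.40–1.00. We will count approximately 1,000 grains per vine in images holding about 30–280 each. A vine's viability will be its total green count divided by its total red count, multiplied by 100. Routine quality control will consist of outline overlays and manual scoring of a few fields from each group.

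With the vine as the experimental unit, we will report the difference in mean viability and its 95% Welch confidence interval. Conclusions will concern staining, as germination is not being assayed.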